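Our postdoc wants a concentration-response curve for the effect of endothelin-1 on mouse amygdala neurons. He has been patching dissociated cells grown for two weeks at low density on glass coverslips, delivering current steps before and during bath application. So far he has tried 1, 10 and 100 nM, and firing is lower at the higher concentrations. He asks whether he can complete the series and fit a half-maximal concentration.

He should complete the series, including the nanomolar doses, and fit the curve as planned. Such doses cause trouble in acute slices, where endothelin-1 at 1 nM or more constricts retained vessels, unsettles the recording and can eliminate spikes. That is why slice work stays near 200 pM. His neurons are dissociated and growing on glass, with no vessels to pull on them, so that ceiling does not apply.

The ordinary procedure will serve.

1. Prepare serial dilutions in half-log increments, for example from 10 pM to 100 nM. Extend the range if needed to define both plateaus, and keep the vehicle composition constant.
2. Use a new coverslip for each application, because endothelin responses can wash out slowly and desensitize. Spread every concentration across several independent cultures.
3. Obtain a steady baseline, then measure spike frequency and threshold current at a fixed time after adding peptide. Steps of 500 ms from 0 to 500 pA are a starting point, to be scaled down if these small cells enter depolarization block.
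4. Interleave vehicle recordings of equal duration. Track resting potential, and exclude cells whose series resistance changes by more than 15%.
5. Express firing at a fixed current as a fraction of each cell's baseline. Fit R = Bottom + (Top − Bottom) / (1 + (C / IC50)^n), where R is that fraction, C is concentration and n is the Hill slope. Report the IC50 with a confidence interval that accounts for cells sharing a culture.
6. Test ETA and ETB antagonists against an effective dose, including each antagonist without peptide. He should establish the subtype in these cells, since culturing can alter receptor expression.

Provided the recordings pass these routine checks, he can report the decline in firing as a concentration-dependent response of his cultures to endothelin-1.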